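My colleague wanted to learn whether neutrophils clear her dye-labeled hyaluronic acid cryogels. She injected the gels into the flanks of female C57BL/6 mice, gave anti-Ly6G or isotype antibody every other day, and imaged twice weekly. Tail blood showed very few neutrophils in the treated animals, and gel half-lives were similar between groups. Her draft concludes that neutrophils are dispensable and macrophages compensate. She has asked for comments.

Neither claim follows, because a small number of continually recruited neutrophils may oxidize a gel at nearly full speed. The draft should say that depleting circulating neutrophils had little effect and leaves their role open. To go further, she should test the oxidative burst using gp91phox-deficient females on the same background. She should also irradiate normal mice, transplant stem cells, and examine explants before and as signal falls. Blocked degradation in the mutants, plus renewed breakdown upon neutrophil arrival, would support a key neutrophil role, although neither test excludes a macrophage contribution.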